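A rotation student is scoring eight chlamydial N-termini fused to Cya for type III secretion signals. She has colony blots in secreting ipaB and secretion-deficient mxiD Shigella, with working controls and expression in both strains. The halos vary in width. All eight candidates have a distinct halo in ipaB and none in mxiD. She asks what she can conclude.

A halo forms when enough fusion leaves the cells to be detected around them. Export can fall short of that visibility, which is why a candidate without a halo needs a liquid-culture test judged against its expression. Here every candidate has a halo, so there is no absence to explain.

Release independent of type III secretion should also appear in mxiD, and none does. She can therefore record eight signals directly from the colony blots. These calls establish recognition by Shigella, while delivery into host cells needs its own evidence.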